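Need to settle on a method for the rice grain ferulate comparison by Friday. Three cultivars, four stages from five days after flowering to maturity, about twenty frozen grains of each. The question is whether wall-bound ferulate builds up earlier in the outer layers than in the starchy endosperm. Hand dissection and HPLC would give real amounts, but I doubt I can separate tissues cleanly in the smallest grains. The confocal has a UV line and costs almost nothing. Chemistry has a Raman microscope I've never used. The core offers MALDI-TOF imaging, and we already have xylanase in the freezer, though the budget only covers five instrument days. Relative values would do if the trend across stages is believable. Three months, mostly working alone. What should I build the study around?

Build it around UV autofluorescence on the confocal, backed by HPLC. It resolves the layers in your smallest grains, and you can afford proper replication.

Use five or six grains per cultivar and stage, ideally from different plants, and cut 15 to 20 µm mid-grain cryosections, with tape for mature grain. Wash in 80% ethanol to remove soluble phenolics. Collect emission at roughly 420 to 520 nm with fixed settings, mixing stages within sessions and including a fluorescent reference slide. Focus in transmitted light to limit bleaching. Measure wall pixels separately in pericarp, aleurone and endosperm, treating each grain as one observation.

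Spend the first fortnight checking specificity, because lignin and other phenolics also fluoresce. Ferulate esters turn brighter and greener near pH 10, and their signal should largely disappear after 1 M NaOH. Then use the remaining grains for alkaline hydrolysis and HPLC of ethanol-washed material, dissected at later stages and pooled whole when young. Agreement with the imaging is what will make the trend believable.

Raman is the fallback if lignin overwhelms the outer layers, though it takes time to learn. I'd skip MALDI here, because xylanase releases less as walls cross-link, which could distort the very trend you want.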